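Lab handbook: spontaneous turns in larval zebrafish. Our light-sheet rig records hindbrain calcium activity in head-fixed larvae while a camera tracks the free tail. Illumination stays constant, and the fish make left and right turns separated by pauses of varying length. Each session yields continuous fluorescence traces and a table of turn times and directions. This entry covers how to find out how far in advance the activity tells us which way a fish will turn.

Most people first align traces to turns and report when decoding exceeds chance. That discards every occasion when the same activity led to nothing. Because slow signals remember their state, accuracy can climb long before a turn without any ability to forecast it. Steps 1 and 5 matter most.

1. Cut past-only windows at regular times throughout every pause. Sampling without reference to turns keeps the uneventful occasions.

2. Label each window with the next turn's direction, and also as left, right or nothing within several horizons. Test at natural class frequencies. Never regroup by time remaining until the turn, because that restores the bias.

3. Estimate the information between signal S and outcome R, I = H(R) − H(R|S), where H is entropy. Use the reduction in log loss on held-out blocks relative to a model without fluorescence. Score direction and timing separately, since a signal may predict only one.

4. Measure the signal's memory, which can set the apparent lead. Cluster activity into states and estimate their transition matrix at step Δt. The relaxation time is τ = −Δt/ln|λ|, where λ is the eigenvalue of second-largest magnitude. Choose history length by held-out likelihood, and confirm that τ is stable across state counts.

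5. Simulate these dynamics, releasing turns from direction-associated states through an independent random gate matched to the observed turn rate. Run the aligned classifier on the simulation. If it reproduces your ramp, the onset is no evidence of an early decision. Label permutation cannot substitute, because the selected epochs really differ.

Claim prediction only at horizons that pass step 3, and compare τ before ranking regions by onset. When pauses are comparable to τ, slow states may truly forecast direction. This procedure comes from simple models, is unvalidated on recordings and needs plenty of data, so try it first on simulations as long as your sessions.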